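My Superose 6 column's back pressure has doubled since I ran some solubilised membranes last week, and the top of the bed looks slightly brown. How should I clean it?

The likeliest cause is lipid and aggregated protein caught in the top filter and first few millimetres of bed, which is usually recoverable with a filter change and a sodium hydroxide wash. First run the system with the column bypassed, since a blocked inline filter or tubing can also double the pressure. If that is normal, replace the column's top filter if you have a spare, taking care not to disturb the bed.

Assuming a 24 mL 10/300 column, clean it in reverse flow at 0.1 to 0.2 mL/min, at room temperature, with the outlet going straight to waste and the pressure alarm set to your column's limit. Run one column volume of water, one of 0.5 M NaOH, and two of water, followed by buffer until the pH is back to normal. Don't leave it standing in hydroxide. If your sample was rich in iron-sulfur proteins, start with a volume of 50 mM EDTA at pH 8, because alkali can precipitate free iron.

If the pressure stays high, go after the lipid with one volume of 30% isopropanol, with water before and after, and halve the flow because it is viscous. For stubborn protein, use 1 mg/mL pepsin in 0.1 M acetic acid and 0.5 M NaCl overnight, then rinse and repeat the hydroxide wash. As a last resort, remove the top 2 to 3 mm of resin and lower the adapter onto the bed.

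Back in normal flow, close any gap above the bed and inject 100 µL of 1% acetone or your usual standards. If the pressure and peak shape have recovered, a faint stain doesn't matter, but split or badly tailing peaks mean repacking or replacement.

Next time, spin the solubilised membranes at 100,000 g for 30 to 45 minutes just before loading, and keep detergent above its CMC in the running buffer so that nothing precipitates on entry.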